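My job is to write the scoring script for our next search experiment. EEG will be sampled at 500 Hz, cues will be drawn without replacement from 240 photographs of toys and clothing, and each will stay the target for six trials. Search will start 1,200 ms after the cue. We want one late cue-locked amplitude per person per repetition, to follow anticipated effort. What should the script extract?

Reducing a waveform to one number hides its shape, and afterwards people will trust the column heading. If that heading assumes a positive wave where there is a negative one, they'll read each step towards zero as an increase.

I would instinctively type "LPC", for the late positive component that declines when simple shapes repeat. But our cues are object photographs, and those can give a frontocentral negative slow wave over the same period. I couldn't have deduced that, and its cause is unsettled. As the wave recedes, my numbers would go up, and we'd claim that people brace themselves more for a toy they have already found five times.

The script therefore needs two stages. The first will apply averaged mastoids and a 200 ms pre-cue baseline, merge repetitions, and output traces for Fz, Cz and Pz with a 475–700 ms map. I need the map because sign depends on the reference. Only then will I name the column.

If the wave is negative and frontocentral, the second stage will export its signed mean at Cz, with no peak finding or rectification. I'll note in the output that a positive later-minus-first value means a smaller slow wave. Two further columns will hold the N2 (200–250 ms, Cz) and the N400 (350–450 ms, sites from the merged map).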